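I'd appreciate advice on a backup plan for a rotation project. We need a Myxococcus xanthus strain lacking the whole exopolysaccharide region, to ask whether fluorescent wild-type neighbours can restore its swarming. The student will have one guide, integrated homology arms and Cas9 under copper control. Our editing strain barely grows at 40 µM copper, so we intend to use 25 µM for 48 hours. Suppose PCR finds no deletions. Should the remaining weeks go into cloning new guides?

Spend one more round on the existing guide, using 200 µM copper for about 4 hours. Staying below the growth limit can make a usable guide look dead. At the myxovirescin cluster, one generation at this high dose recovers deletions from some such guides. Only a couple are known to respond, and your locus is an open question.

Have the student grow a culture without copper and divide it among no induction, your usual treatment and the four-hour pulse. Plate all three on copper-free medium and take viable counts. Pour spare plates, as the pulse's toll on the cells hasn't been pinned down.

Budget PCR for about 300 colonies from each condition. Rescue means something like one or two deletions per hundred colonies, so a small screen settles little. Run the comparison again before trusting a narrow difference, and back off the dose or duration if the plates are too sparse.

If pulsing improves the yield with enough survivors, keep the guide and start the mixing experiments. If well-populated plates still hold no mutants, start cloning.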